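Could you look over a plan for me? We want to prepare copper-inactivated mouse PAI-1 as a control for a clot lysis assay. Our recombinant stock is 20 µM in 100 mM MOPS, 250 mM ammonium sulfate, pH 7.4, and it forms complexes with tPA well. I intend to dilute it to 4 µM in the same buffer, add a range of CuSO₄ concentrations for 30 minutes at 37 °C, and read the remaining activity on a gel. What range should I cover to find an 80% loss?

Change the diluent first. Ammonium sulfate preserves PAI-1, but it also suppresses inactivation by copper. As a rough guide, halving activity in 30 minutes takes about 150 µM Cu(II) at 100 mM salt and over 1000 µM at 250 mM, so your plan could make the protein look resistant.

Keep the stock cold and bring it to 10 µM with storage buffer. Immediately before warming, mix 20 µL with 30 µL of 17 mM MOPS containing copper at 5/3 of its final concentration, adjusted beforehand to pH 7.4 at 37 °C. This gives 4 µM protein, 50 mM MOPS and 100 mM ammonium sulfate.

Cover zero and 5–1000 µM copper. After 30 minutes, add equimolar tPA and run non-reducing SDS-PAGE. Divide each background-subtracted complex band by that of the incubated copper-free sample, plot against log copper, and interpolate at 0.2. Expect to need more than 150 µM.

These estimates rest on limited data and may differ for your mouse protein, so pilot both salt concentrations and confirm that dilution restores sensitivity.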